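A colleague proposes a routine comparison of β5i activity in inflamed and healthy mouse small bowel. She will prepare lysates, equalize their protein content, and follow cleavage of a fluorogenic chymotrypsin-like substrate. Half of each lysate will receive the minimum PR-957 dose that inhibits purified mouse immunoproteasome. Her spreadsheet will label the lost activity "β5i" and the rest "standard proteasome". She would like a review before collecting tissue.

The most useful change is to check her dose on the β1–β2–β5i intermediate. In purified human 20S preparations, this particle needs more PR-957 for complete inhibition than either immunoproteasome or the β1i–β2–β5i form. I suspect mouse bowel lysates will behave similarly, putting some intermediate activity in her standard column. The amount misplaced would be the intermediate's share of activity times the fraction escaping inhibition, and it need not be equal in the two groups.

I would ask her to proceed as follows.

1. Obtain purified standard proteasome, immunoproteasome and β1–β2–β5i, preferably from mouse. One route to the intermediate is to overexpress β5i in standard-proteasome cells, purify the particles, and confirm by mass spectrometry that β5 is completely replaced.

2. Titrate PR-957 on each with her own substrate. Include a known mixture of standard proteasome and intermediate.

3. Run a second intermediate series with a β1 inhibitor. One hunch is that β1 changes the β5i site, and another is that a subunit such as β1 does some cutting itself. In the latter case, extra PR-957 would uncover no missing β5i activity.

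4. Keep her dose if it already blocks the intermediate. If it does not, my first try would be 1 µM, pre-incubated for 30 minutes at 37°C. High doses also inhibit standard β5, so the standard preparation must retain its activity.

5. Calculate the intermediate's expected share of the mixture as I/(I + S), where I and S are the component rates measured alone at the amounts mixed. The fractional drop with inhibitor should match.

6. Measure β5i with an activity probe if there is no selective dose or the β1 inhibitor removes the remainder.

For these lysates, she should rename the second column "PR-957-resistant activity" and establish its source before committing to expensive follow-up. I recommend calibrating first and collecting tissue afterward.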